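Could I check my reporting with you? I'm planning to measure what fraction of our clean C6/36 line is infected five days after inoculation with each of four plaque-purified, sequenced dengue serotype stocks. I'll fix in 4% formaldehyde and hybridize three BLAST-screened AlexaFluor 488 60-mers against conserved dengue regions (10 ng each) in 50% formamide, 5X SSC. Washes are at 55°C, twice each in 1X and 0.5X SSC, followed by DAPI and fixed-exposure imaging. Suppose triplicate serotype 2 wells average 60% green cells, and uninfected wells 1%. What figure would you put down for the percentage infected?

The thing I notice is that you're using 60-mers against conserved regions. Probes that long tolerate some mismatches, and sequences conserved among dengue serotypes can be partly shared with other flaviviruses, so could something else be turning the cells green? There would have to be another flavivirus in those wells, coming from either the cells or the inoculum. Mosquito lines can carry insect-specific flaviviruses, but yours is clean, and a resident virus would light up the uninfected wells too. They're at only 1%. The stocks are plaque-purified and sequenced, so there's no realistic second virus arriving that way either. Cross-hybridization would matter for identifying an unknown field isolate, but here dengue is the only flavivirus available to bind.

So I'd put down about 60% infected with serotype 2 at day five. Subtracting background gives 59%, a correction too small to alter anything. I'd write "60% of DAPI-stained cells were positive for dengue RNA by FISH, versus 1% in uninfected controls," with the standard deviation of your three wells.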